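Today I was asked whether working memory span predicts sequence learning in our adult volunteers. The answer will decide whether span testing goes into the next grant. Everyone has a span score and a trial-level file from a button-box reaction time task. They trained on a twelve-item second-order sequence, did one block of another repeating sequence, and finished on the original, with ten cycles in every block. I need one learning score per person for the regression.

The standard score would be the whole transfer block minus its neighbours, but that blends how much someone is disrupted with how quickly they adjust. Predictions begin moving within two or three cycles, and readjusting to the original can inflate the return baseline for about as long. Both reduce the score. If high-span people adapt faster, they could appear to have learned less, and my regression would mislead us.

So I need to separate these quantities before opening the span file.

First, I'll fix the early window at trials 3 to 26, since the opening two are unpredictable, and the late window at the final 24 trials. Then I'll take everyone's median correct reaction time per cycle and plot the group across last training, transfer and return.

My main outcome will be initial cost, the early transfer median minus the late median of the last training block. Should training show rest or warm-up effects, I'll use that block's early window as baseline.

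Adaptation gets its own regression. It is early minus late transfer, less the same difference in the last training block to remove normal drift. Recovery stays separate too, as each return cycle's distance from baseline. Any drift correction using the return block will start at its fourth cycle.

I'll also report whole-block cost. With comparable baselines, initial cost minus that figure estimates how much pooling hid.

Before correlating anything, I must check split-half reliability. Short windows are noisy, and a null association with an unreliable score would tell us little. The windows also rest on thin gaze evidence, so if my transfer curve is flat, I'll use the more precise whole-block score.

For the grant, I'll call the outcome disruption, because it isn't pure sequence knowledge. To claim that span relates to strategy, we would need recorded predictions, such as the last fixation before each target.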